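To silence a cytoplasmic messenger RNA, biologists supply the protein Cas13 with a guide RNA. Guides made from the customary U6 promoter stay mostly in the nucleus, so good sequences can look useless until they are exported. Making a molecule does not ensure that it reaches its workplace.

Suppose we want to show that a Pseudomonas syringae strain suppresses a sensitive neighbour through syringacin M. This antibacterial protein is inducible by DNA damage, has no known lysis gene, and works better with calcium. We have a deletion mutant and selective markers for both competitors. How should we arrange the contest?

Like the guide, the protein must leave the place where it is made, and it has no obvious exit. Mitomycin C raises transcription, yet neither it nor UV-B gives suppression, probably because the protein stays inside. We would wrongly judge it ineffective.

The remedy here is physical rather than genetic: drying releases the protein. Mix the sensitive strain 1:1 with producer or mutant, and grow on filter discs on King's B with a 1 mM CaCl₂ overlay for 16 hours at 28°C. Dry the discs for four hours at 33% relative humidity, then regrow them, unrinsed, on fresh plates until hour 48. Look for fewer sensitive cells with the producer than with the mutant, a gap that undried controls should lack.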